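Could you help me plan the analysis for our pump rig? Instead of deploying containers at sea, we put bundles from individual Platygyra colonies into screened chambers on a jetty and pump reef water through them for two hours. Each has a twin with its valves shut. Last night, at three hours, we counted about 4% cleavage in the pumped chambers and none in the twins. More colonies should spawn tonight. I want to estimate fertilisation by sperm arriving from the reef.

Reporting 4% as fertilisation by reef sperm could be wrong by the entire amount. Your bundles release their own sperm inside each chamber, and Platygyra can self. Closed twins can miss this, possibly because selfing starts hours late. Only offspring genotypes identify the source.

Tonight, keep mothers separate, log spawning times, and sample tissue from donors and gravid colonies near the intake. Add washed, sperm-free eggs to check for parthenogenesis. Score everything at three and six hours. Evidence for delayed selfing is slim, but fresh two-cell embryos in the twins at six hours would suggest it.

Most importantly, isolate embryos by the four-cell stage, rear them for about 36 hours, and genotype them and the adults at several hundred SNPs. Assign paternity allowing for selfing, genotyping error and unsampled fathers. Selfed larvae carry only maternal alleles and keep about half their mother's heterozygous loci.

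Multiply total fertilisation by the outcrossed fraction. If none of n larvae is outcrossed, that fraction's 95% upper limit is roughly 3/n, an optimistic figure with few mothers. Treat ungenotyped runs as upper bounds.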